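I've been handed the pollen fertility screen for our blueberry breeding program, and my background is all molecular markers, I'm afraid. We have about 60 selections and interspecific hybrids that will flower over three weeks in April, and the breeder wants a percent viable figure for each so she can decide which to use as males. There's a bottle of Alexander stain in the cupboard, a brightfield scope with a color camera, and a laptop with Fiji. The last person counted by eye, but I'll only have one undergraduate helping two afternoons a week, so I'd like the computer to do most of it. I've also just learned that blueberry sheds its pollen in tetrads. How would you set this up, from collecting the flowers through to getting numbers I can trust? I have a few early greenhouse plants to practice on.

I'd have Fiji find the tetrads and score them whole, since splitting them is unreliable and one grain often hides behind the others.

Collect ten freshly opened flowers per selection on each of two dates, and roll them between your fingers over a tube. Pollen you can't stain that day will keep refrigerated over desiccant. Mix a little into 20 µL of stain, add a coverslip and leave it until viable grains are magenta and aborted ones green, trying an hour and overnight on your greenhouse plants. Use a hood if the stain contains phenol or chloral hydrate.

Have your student photograph about 200 well-spread tetrads per slide at 10x, with exposure and white balance fixed. In a batch macro, threshold all pollen, skip Watershed, and exclude clumps by size in Analyze Particles. Then measure each tetrad's magenta fraction and average these.

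Because aborted grains shrink, area will overstate viability. Calibrate it against ten samples, good to poor, scored by hand as zero to four viable grains per tetrad while focusing through. If errors exceed about ten points, hand score 100 tetrads per selection instead, which is manageable for 60.

Staining overestimates fertility, so germinate the breeder's shortlist overnight on 1% agar with 10% sucrose and 100 mg/L boric acid. Note pollen shed too, as hybrids can stain well yet release very little.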